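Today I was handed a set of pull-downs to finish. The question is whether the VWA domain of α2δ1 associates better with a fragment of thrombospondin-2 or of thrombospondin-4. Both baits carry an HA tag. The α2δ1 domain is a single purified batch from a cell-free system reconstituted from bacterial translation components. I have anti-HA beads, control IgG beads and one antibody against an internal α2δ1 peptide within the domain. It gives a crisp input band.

My first question is whether band strength will mean the same thing with both baits. With α2δ1 from brain, it might not. Partners there may bind differently modified pools, and an internal antibody can detect the input and one bound pool while missing another. The evidence is slim and sugars are only the suspected reason, but with tissue I would score every precipitate using antibodies to the α2 N terminus and δ1.

This domain, however, was made in a system with no glycosylation machinery, and every tube gets the same batch. Once denatured, it presents the same epitope whichever bait caught it. One antibody will do. PNGase F would have nothing to remove from it, and the construct does not even contain δ1.

I will therefore run the ordinary experiment.

1. I will blot a dilution series of the domain to find the range where signal follows loading.
2. I will mix equal amounts of the domain with equal molar amounts of each bait in the same buffer, saving an input sample from each tube.
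3. I will capture with anti-HA beads, running control IgG beads and a tube without bait in parallel to reveal sticking.
4. I will wash all the beads identically, elute in reducing sample buffer, and load inputs and eluates on one gel.
5. I will probe with the internal antibody, using a secondary that avoids the eluted IgG chains, and check bait recovery on an anti-HA blot.
6. I will image whole lanes without saturation, subtract the control background, and divide each α2δ1 signal by its recovered bait.
7. I will repeat the binding reactions independently before comparing the baits.

If one lane is consistently empty despite good capture, I will report no detectable association for that fragment under these conditions. The conclusion will cover the recombinant domain, since native α2δ1 may behave differently.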